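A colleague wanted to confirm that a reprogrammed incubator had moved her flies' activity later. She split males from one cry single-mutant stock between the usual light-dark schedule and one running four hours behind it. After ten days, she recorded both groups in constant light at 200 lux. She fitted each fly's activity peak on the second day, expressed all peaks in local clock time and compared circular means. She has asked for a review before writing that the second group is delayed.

Her comparison is sound. A single light intensity misleads when flies lack both CRY and PDF signaling, because their phase in constant light depends on brightness enough to turn an apparent delay into an advance. Such flies need testing at several intensities. Both of her groups, however, come from a cry stock with intact PDF signaling, and those flies barely change phase with brightness. She needs no additional intensities. She should bootstrap flies for a confidence interval on the difference and report the delay if the interval supports it.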